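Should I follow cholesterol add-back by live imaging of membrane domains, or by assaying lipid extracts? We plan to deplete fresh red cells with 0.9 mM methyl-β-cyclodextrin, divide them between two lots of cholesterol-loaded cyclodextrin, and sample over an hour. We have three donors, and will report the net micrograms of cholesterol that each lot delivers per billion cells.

Your plan resembles those in which an ingredient's return is taken as proof of repair. That overstates success when the conclusion depends on further steps that the assay can't see. Red cells, for instance, can regain all their cholesterol while still lacking their rim domains and filtering badly, so a claim of recovery calls for imaging.

You, however, are reporting the mass delivered. That is exactly what an extract measures, and domain counts couldn't give it to you.

Use the bulk assay. Wash away the carrier, count the cells, extract their lipids and read cholesterol against a standard curve. Subtract the depleted starting value, and compare the two lots within each donor.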